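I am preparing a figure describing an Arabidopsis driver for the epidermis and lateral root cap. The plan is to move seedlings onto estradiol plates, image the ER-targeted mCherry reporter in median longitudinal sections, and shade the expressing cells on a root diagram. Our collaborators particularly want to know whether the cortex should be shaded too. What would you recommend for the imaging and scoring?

Draw the boundary from ER-targeted CFP driven by the same promoter. Induced ER-mCherry produces a faint nuclear and cytoplasmic halo in adjacent cells, so a red cortex alone would not justify shading that layer. The favored explanation, still unverified, is that free mCherry travels out of the source cells. CFP is detected only in the source cells, although a difference in sensitivity could contribute.

Treat the seedlings with 10 μM β-estradiol for 24 hours, and choose a line whose epidermis and lateral root cap show obvious CFP. Do not select on red alone, as some lines turn on mCherry with no detectable CFP.

Next, image wild-type roots without changing any settings, and regard matching signal as background. The meristem autofluoresces in the CFP channel and could conceal faint expression, so label the diagram as showing detectable expression.

Finally, inspect each cell for an ER network or a ring around its nucleus. Shade the cortex only where it shows that pattern clearly above wild type.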